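A drug's melting peak can vanish after milling with a carrier, just as it should when a complex forms. Diffraction and infrared results can concur even though much of the drug is gone, probably degraded at the impacts. None of these tests establishes intact content.

Filmed airway tissue can similarly show respectable ciliary beat rates and moving areas when mostly dead, since both numbers derive from pixel changes, possibly caused by debris. In both cases, indirect signs agree because one thing misleads them all.

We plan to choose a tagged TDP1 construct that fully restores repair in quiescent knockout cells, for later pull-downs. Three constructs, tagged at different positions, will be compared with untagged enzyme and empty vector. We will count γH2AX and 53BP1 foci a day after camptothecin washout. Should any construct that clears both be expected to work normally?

Both stains are indirect signs from one pathway, and neither establishes intact DNA. Catalytically dead TDP1 can largely clear its foci while leaving more breaks than a mutant that looks blocked, perhaps through poor signaling. A tag that inactivates the enzyme might therefore pass, so check physically.

1. Run neutral comets on every line, especially those whose foci clear.
2. Pilot from 25 µM camptothecin for one hour, avoiding saturated tails.
3. Sample untreated, at washout and after 24 serum-free hours, in three independent experiments.
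4. Rank by treated minus vehicle tail moment at 24 hours, and choose a construct that matches untagged TDP1.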